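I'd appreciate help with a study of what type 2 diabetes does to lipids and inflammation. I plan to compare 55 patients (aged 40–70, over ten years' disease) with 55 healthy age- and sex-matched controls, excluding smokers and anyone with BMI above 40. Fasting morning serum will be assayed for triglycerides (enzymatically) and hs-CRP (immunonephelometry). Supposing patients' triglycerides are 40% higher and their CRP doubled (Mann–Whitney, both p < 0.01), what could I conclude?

Fasting triglycerides mainly reflect the liver's output of VLDL and its clearance, while CRP reflects the liver's response to interleukin-6. Excess body fat raises both, even without diabetes, by supplying fatty acids and inflammatory cytokines.

That matters here because you match only for age and sex. Excluding BMI above 40 still allows patients averaging, say, 31 to be compared with controls averaging 25, and such a gap is likely when healthy volunteers are set against people with type 2 diabetes. It could account for much of a doubling in CRP and a substantial part of the triglyceride difference. Your p-values argue against chance, but cannot separate these causes.

You could conclude that these patients have higher triglycerides and more low-grade inflammation than healthy people of the same age and sex, but not that diabetes itself produced the difference. To get closer, match controls for BMI, measure waist circumference, and adjust for adiposity in a regression of the log-transformed values. Record medication too, especially statins, which lower both markers.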